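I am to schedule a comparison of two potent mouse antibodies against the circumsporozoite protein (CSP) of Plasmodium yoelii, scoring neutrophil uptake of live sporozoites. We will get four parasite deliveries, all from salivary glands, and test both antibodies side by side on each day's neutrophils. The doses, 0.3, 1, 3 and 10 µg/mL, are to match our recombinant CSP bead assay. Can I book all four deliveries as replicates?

Most people would fret about day-to-day variation in neutrophils, but running the antibodies side by side takes care of that comparison.

What holds my attention is that a detached protein is setting the conditions for a whole organism. Molecules often interact more strongly among their natural neighbours, which can add contacts or preserve shape. Some HIV-neutralising antibodies, for instance, are poorly captured by an isolated envelope subunit, possibly because they prefer the assembled envelope, and so get undercounted.

My beads may undersell these antibodies in a similar way. If so, I could spend four deliveries replicating a plateau and call two unequal antibodies equivalent.

With potent human IgG1 against CSP, beads can greatly understate potency. They need about 1 µg/mL and fail below 100 ng/mL, while live sporozoites are readily engulfed at 5 ng/mL, perhaps because the native coat is so dense. For mouse antibodies and this parasite, that is only a suspicion, so the first delivery becomes a pilot. I will run six fivefold dilutions from 125 ng/mL, a no-antibody control and one bead-range dose, keeping volume and parasite count fixed. If uptake is still climbing at the top, I will extend upward and monitor viability. The other three deliveries will be the replicates, with doses packed around whatever midpoint the pilot reveals.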